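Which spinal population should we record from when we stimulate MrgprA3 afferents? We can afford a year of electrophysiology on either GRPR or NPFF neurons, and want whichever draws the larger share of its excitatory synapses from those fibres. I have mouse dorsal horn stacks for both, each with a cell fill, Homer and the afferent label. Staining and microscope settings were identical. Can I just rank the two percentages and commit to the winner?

The natural first move is to score afferent contacts per Homer punctum in each population, but that could pick the wrong winner. NPFF spines reportedly show clear Homer, whereas numerous synapses on GRPR neurons hardly stain. Identical settings cannot fix this, and it occurs despite bright surrounding puncta and unreduced Homer1 expression. Your GRPR percentage would describe only the visible subset, which might be richer or poorer in MrgprA3 input.

Before committing, prepare GRPR mice with two Cre-dependent viruses, one encoding PSD95-tagRFP and the other GFP. Select tagged puncta in co-expressing dendrites without viewing the afferents, then find what fraction adjoin them. Validate the tag against a glutamatergic bouton marker and fill-only spine density, as overexpression can reshape synapses. Keep your NPFF stacks if their spines consistently contain distinct Homer puncta.

Rank the populations on the same basis. The overall share equals the fraction within the afferent band multiplied by the proportion of that population's puncta inside the band. Your recordings will still have to establish how strong those connections are.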